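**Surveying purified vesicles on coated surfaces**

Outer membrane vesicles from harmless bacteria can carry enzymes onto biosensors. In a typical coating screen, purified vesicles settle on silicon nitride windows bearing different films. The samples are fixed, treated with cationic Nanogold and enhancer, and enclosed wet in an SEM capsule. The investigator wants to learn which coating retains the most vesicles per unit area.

Such counts require a membrane counterstain, because gold alone leaves vesicles faint, probably by depositing too little metal. A well-covered window may look nearly empty.

After enhancement, use a fume hood to apply buffered 2% osmium tetroxide with 1.5% potassium ferricyanide (20 minutes), filtered 1% thiocarbohydrazide (20 minutes), 2% aqueous osmium tetroxide (30 minutes), 2% uranyl acetate (overnight, 4 °C) and 0.4% lead citrate (2 minutes), washing with water after each.

Evidence for this modified NCMIR stain is limited to one species, so compare against gold-only windows and stain vesicle-free coatings to reveal background.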